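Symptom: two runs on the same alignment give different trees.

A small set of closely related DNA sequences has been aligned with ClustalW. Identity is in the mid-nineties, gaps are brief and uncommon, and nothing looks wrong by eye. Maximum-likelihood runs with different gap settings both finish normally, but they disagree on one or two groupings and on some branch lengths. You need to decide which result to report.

Choose by where the alignment came from and what you need: for groupings from ClustalW output, default to the run that treats gaps as missing.

**Likely cause.** The aligner may have squeezed nonhomologous bases together, forcing the indel model to infer events that never occurred. High identity does not rule this out. Around 94%, a sizable topological advantage can turn into a small deficit.

**Exceptions.** The indel model may still be preferable for relative branch lengths, provided gaps are mostly single bases. It may also narrowly win on topology when substitutions are very scarce and gaps about equally common, near 2% each.

**Check.** Support for these narrow margins is limited. Generate families from known trees, discard their gaps, and realign them as you did your data, matching identity and gap content afterward. Score both settings on the true and realigned versions, and convert success rates to 100 × (indel − missing) / max(indel, missing). Bootstrap over the simulated trees and follow the realigned result. If its interval spans zero, keep the default and flag the conflicting groupings.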